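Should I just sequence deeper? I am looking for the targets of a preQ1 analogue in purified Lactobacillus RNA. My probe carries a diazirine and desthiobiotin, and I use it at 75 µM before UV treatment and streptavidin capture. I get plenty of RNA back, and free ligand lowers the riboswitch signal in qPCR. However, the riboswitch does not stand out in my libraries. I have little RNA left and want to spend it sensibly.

Change the probe before buying more reads. Desthiobiotin or its linker can apparently associate loosely with many RNAs, and UV locks those encounters in. Your generous yield may be mostly background. A probe can do this and still be competed off its genuine target.

Put a compact alkyne where the tag is now, for instance by treating the amine precursor with 4-pentynoic acid NHS ester. Crosslink and precipitate, then click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for an hour at 37 °C. Precipitate again before capture. About half the material may disappear, but the selectivity is worth it even with scarce RNA.

Make a ligand-free diazirine-alkyne too, and use it as the reference for triplicate sequencing. This advice has only been established for one ligand and riboswitch, so first titrate 10–100 µM and assay your target and two unrelated transcripts by RT-qPCR. Choose the best target-to-background ratio. The reference should pull down next to nothing, and competition should leave the unrelated transcripts alone.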